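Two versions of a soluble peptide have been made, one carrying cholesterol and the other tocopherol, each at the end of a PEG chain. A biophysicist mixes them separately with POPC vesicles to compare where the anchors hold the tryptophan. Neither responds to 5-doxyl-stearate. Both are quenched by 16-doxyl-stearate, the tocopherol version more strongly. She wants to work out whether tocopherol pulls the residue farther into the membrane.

Start from how the signal arises. Quenching scales roughly with ∫p(z)q(z)dz, the overlap between the tryptophan's distribution p and the quencher's distribution q along depth z. Reading off a nominal depth treats q as a narrow spike. For 16-doxyl, q is broad and probably extends to the interface, so even an aqueous-facing residue can overlap it. Burial would generally produce overlap with 5-doxyl as well. Her curves therefore neither locate nor rank the residues. This model has limited support and leaves the flat 5-doxyl curves partly unexplained, making an incorporation check necessary.

To constrain p, she needs observations that do not involve q. For each conjugate and an untagged control, she should excite at 290 nm, add acrylamide, and obtain Ksv = (I₀/I − 1)/[acrylamide], where I₀/I is initial over remaining intensity. A vesicle-to-buffer Ksv ratio of roughly 0.6–1, with unshifted or redder emission, points to exposure. A much smaller ratio with bluer, brighter emission points to burial.

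Free peptide mimics exposure, so each conjugate also needs a binding curve using di-8-ANEPPS. If both prove bound and accessible, both tryptophans belong at the membrane surface.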